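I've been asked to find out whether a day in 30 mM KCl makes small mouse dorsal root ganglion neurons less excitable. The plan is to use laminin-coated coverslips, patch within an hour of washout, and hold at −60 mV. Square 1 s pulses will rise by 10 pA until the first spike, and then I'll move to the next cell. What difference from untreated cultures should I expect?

Each cell only has to succeed once, under very favourable conditions. A test that can be passed with a fraction of normal capacity won't register the loss of the rest. Bacterial sensor kinases are like this: a badly weakened mutant can still drive a full reporter response, and its defect appears when the enzyme's own rate is measured.

My reporter is the first spike, and the capacity behind it is sodium current. A square pulse probably reaches threshold before many channels inactivate, so even a depleted cell fires. I should therefore expect little or no shift in step rheobase, and I could wrongly write that the neurons hadn't adapted. My instinct is to avoid ramps because they inactivate sodium channels, but that is probably just why ramp rheobase rises after this treatment.

So every cell gets both shapes. I'll run 1 s ramps, raising the peak by 10 pA per sweep until firing is reliable or I reach 1 nA. Cells that fail on ramps but spike to steps stay in, censored at the ceiling. Ramp rheobase and the fraction responding will be my main outcomes. I'll also count spikes at one, two, three and four times step rheobase, where I expect many more treated cells to fire only once.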